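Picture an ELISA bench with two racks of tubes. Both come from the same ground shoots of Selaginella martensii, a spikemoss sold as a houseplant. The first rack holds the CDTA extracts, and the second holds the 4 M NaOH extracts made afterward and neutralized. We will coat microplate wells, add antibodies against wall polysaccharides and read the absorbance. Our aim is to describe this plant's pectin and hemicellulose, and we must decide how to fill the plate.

Give your first wells to the NaOH extract, and put every pectin antibody on it. Experience with flowering plants tells you to look for pectin in CDTA. In spikemosses, however, homogalacturonan, galactan and arabinan epitopes mostly stay behind until the alkali step. We do not know why. A plate reader cannot detect a polymer that never reached the well, however sensitive it is.

Some of you will want to leave out JIM5, since it favors partly esterified homogalacturonan and alkali strips esters. Keep it in. It can still give a signal after 4 M NaOH. Labs differ on this, so run LM19 beside it to catch unesterified homogalacturonan, and infer nothing about native esterification from those wells.

Next, add the CDTA wells, because the pattern is well supported in only one species. Subtract blanks, stay within the linear range and correct to equal starting wall mass. For each antibody, divide the NaOH absorbance by the sum of both absorbances. That tells you where the detectable epitope went. Stop testing an extract only when its contribution is repeatedly negligible.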